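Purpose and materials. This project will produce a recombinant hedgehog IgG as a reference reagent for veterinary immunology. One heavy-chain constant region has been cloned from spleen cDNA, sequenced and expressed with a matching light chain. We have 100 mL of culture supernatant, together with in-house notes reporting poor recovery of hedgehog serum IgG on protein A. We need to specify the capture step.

Most people would drop protein A on the strength of those notes. However, polyclonal serum can misrepresent an individual subclass: flying fox serum IgG favours protein G, yet recombinant black flying fox IgG1 purifies on either resin. We will therefore identify our clone's subclass, align its Fc with human IgG1 and inspect the protein A and G contacts at the CH2–CH3 junction. A largely conserved protein A footprint will justify trying that resin. Because sequence only predicts binding, we will track heavy chain through a pilot loaded below capacity, moving to protein G if substantial intact antibody remains unbound.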